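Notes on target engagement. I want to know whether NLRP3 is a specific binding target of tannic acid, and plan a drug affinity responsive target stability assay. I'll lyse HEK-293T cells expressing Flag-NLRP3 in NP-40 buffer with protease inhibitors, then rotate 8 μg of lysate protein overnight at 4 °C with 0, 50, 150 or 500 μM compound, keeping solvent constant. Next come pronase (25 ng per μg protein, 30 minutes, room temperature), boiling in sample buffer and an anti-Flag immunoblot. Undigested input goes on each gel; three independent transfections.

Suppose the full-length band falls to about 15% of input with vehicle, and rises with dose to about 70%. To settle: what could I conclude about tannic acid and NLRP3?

Your band measures how much full-length, Flag-bearing NLRP3 survives digestion and enters the gel, so it helps to follow what tannic acid does along the way. It is a large polyphenol that binds and cross-links many proteins through hydrogen bonding and hydrophobic contacts. At about 1,700 g/mol, your doses are roughly 0.085 to 0.85 mg/mL. Assuming a 50 μL reaction, that is about 4 to 43 μg against only 8 μg of protein. Overnight, much of the lysate could become coated or aggregated, and NP-40 cannot be relied on to prevent this. Aggregated NLRP3 would escape digestion, then largely redissolve on boiling in SDS and appear as a protected band. Any that stuck to the tube or stayed insoluble would be lost, but that would only understate the protection.

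Next, just 200 ng of pronase enters the same mixture. Tannins bind and inhibit proteases, and here the compound outweighs the enzyme by roughly twentyfold to two hundredfold. The effect needn't be complete, either. Assuming first-order digestion, moving from 15% to 70% survival requires only about a fivefold slowing, which is very plausible at these doses. Both mechanisms would be dose-dependent and reproducible, and undigested input controls for neither.

You could conclude that tannic acid reduces proteolysis of NLRP3 in this lysate, but not that NLRP3 is a specific target. The likeliest explanation is general protein binding together with pronase inhibition, and I would expect unrelated proteins to be protected too. Check the same digests with a total protein stain and blots for pronase-sensitive bystanders, including an unrelated Flag-tagged protein. Also measure pronase activity on a peptide substrate at each dose, and spin undigested samples to see whether NLRP3 pellets. Only selective protection at doses that leave pronase active would justify pursuing binding with purified NLRP3 and control proteins.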